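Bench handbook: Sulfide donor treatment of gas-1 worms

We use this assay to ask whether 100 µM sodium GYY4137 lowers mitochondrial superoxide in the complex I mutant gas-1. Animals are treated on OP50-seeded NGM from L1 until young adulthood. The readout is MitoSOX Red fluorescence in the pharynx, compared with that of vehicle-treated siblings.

Never premix the donor and dye or put them on the same worm plate. GYY4137 can quench MitoSOX, leaving nearly dark animals that look rescued. Unstained and oxidant-only controls miss this. The evidence is limited and qualitative, and the chemistry is unknown. Separate staining has not been validated, so pilot it.

1. Prepare seeded plates without worms, containing vehicle, donor, vehicle plus dye, or donor plus dye. Use the intended mixing order and incubation time, then compare color and fluorescence. Differences here cannot come from worm mitochondria.
2. Repeat these combinations in buffer with xanthine and xanthine oxidase, because the probe is faint until oxidized. Calculate (donor plus dye − donor) / (vehicle plus dye − vehicle). A value below one by more than replicate variation makes co-exposure untrustworthy.
3. Raise synchronized L1s to young adulthood at 20°C on donor or vehicle without dye. This separation is the essential safeguard.
4. Make identical donor-free staining plates with 10 µM MitoSOX, based on the whole agar volume, so both groups receive equal working probe.
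5. Wash the animals three times in M9 to remove external donor.
6. Stain in darkness just long enough for vehicle animals to rise clearly above autofluorescence, since the treatment effect may wear off.
7. Transfer to seeded plates lacking both reagents for one hour to clear intestinal dye.
8. Hold microscope settings constant and measure the terminal pharyngeal bulb in raw files, so intensities are comparable.
9. Include control animals given donor briefly just before washing. They should match vehicle animals, and dimming suggests carryover. A match does not rule out interference from internalized donor.
10. Measure membrane potential alongside, because depolarized mitochondria load less dye.
11. Confirm any decrease independently, for example with a genetically encoded mitochondrial redox sensor. If readings approach background, suspect probe failure first.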